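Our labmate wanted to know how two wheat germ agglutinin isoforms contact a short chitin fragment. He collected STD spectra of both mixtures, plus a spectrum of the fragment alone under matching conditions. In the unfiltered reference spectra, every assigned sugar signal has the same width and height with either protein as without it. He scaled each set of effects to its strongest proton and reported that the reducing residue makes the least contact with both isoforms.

His analysis is sound. Weak STD can mislead when binding selectively broadens a residue's protons until their effect becomes undetectable. That would call for a qualitative reading of broadening and STD together. Here, however, all the sugar signals keep their free widths and heights with both isoforms, so no contact is being hidden that way. He should keep using (I_off − I_on)/I_off, normalized to the strongest proton for each protein, and compare the two maps. The low values on the reducing residue can be reported as little contact.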